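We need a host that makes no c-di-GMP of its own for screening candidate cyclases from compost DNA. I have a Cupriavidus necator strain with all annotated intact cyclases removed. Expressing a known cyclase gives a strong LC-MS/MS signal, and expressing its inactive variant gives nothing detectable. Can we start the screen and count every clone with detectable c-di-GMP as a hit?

First measure the host with empty vector, beside both constructs and empty-vector wild type, matching induction, antibiotics and growth phase. Dead cyclase can hide a near-wild-type pool, in which case even clones that do nothing could score as hits. Findings on this are sparse and mixed, so let that measurement decide.

Score clones by their excess over the empty-vector host, allowing for replicate variation. If that host contains c-di-GMP, look for pseudogenes retaining a catalytic domain beyond a premature stop. Test them by expression, delete the active ones and remeasure.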